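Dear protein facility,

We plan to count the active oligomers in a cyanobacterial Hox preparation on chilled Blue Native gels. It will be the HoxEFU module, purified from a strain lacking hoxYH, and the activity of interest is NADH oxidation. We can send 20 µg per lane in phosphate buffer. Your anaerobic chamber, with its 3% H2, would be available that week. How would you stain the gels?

Dear colleagues,

Counting forms under one fixed condition can miss those needing a stronger input. Similarly, a vector dose that labels hippocampal neurons can leave infected cerebellar ones dark, probably because their switching threshold is higher. With complete Hox, chamber gas can conceal even a major complex that pure hydrogen reveals.

For that to happen, however, the signal must depend on hydrogen. The site that splits it lies in HoxH, which your strain lacks. Your module takes its electrons from NADH, so raising the hydrogen pressure would give it nothing to use.

We will run an ordinary diaphorase stain in the chamber's own atmosphere, soaking the gel in buffered NADH and nitroblue tetrazolium. We will photograph the purple bands as they develop and size them against native markers.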